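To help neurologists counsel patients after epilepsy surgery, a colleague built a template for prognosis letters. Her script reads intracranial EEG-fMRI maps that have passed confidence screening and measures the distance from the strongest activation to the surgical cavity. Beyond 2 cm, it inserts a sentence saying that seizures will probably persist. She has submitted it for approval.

Check whether any significant cluster was resected before the script issues that warning. Distance from the top peak cannot answer this. People whose dominant cluster remains but who had a secondary one removed frequently fare well, possibly because the electrodes weakened the signal from the tissue that mattered. As written, the warning could be wrong roughly four times in ten.

Have the script intersect all clusters with the coregistered cavity, for every confident map a patient has. If none was resected, the letter may say that the map suggests a poor outcome. If only a secondary cluster was resected, it should say that no prediction is possible, however distant the peak. The same applies when the peak lies outside but within 2 cm and its cluster reaches the cavity. Neither finding should be presented as reassuring. Even with the peak removed, expect only about half to do well.

The supporting evidence is slight and varies between laboratories. Before release, generate letters for past patients and compare them with outcomes at one year or later.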